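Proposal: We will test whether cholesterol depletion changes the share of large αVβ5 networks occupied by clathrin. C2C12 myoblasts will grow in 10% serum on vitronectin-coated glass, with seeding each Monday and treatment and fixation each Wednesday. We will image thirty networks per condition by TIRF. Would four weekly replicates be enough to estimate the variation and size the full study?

Review: This schedule presumes that a surface which binds the receptor will supply the finished structure within two days. Binding alone makes no such promise, and when the objects to be sampled haven't formed, extra replicates add nothing.

Large networks need about ten days on vitronectin. Your Wednesdays would offer focal adhesions and perhaps small clathrin-rich plaques. Measuring those plaques instead would inflate coverage and give you the variance of the wrong structure.

Change to fibrillar collagen I, which produces networks in one to three days, though no one knows how. Prepare it cold from 3–4 mg/mL stock, 10× DMEM and 10× reconstitution buffer (8:1:1, pH 7.4), and polymerize a thin layer for 30 minutes at 37 °C. The evidence on speed is only qualitative, so count network-bearing cells on both coatings at 24, 48 and 72 hours before committing to Wednesdays. Four replicates can then give a first estimate of variation. In each, segment the mostly clathrin-free networks by αV and stonin1, measure clathrin inside them afterwards, and divide that area by the whole.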